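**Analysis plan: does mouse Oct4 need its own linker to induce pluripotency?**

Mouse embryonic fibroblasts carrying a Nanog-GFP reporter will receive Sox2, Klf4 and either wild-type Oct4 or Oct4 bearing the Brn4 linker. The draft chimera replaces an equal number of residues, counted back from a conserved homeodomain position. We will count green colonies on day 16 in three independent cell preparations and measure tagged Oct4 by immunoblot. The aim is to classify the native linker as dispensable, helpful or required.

Calling the linker required because the draft chimera gives no colonies could be wrong. Brn4's basic cluster is longer than Oct4's, so counting back imports its first arginine as linker. That addition might abolish activity which the linker exchange alone would only reduce.

The primary construct will be redesigned. Using structural models, we will start the swap after the last equivalent residue of the POU-specific domain. We will align the complete clusters end to end, gapping Oct4's internally, and join the last Brn4 residue before its cluster to the first residue of Oct4's. A length change is acceptable. Sequencing across both joins must show Oct4's cluster unchanged and unextended.

The draft chimera and a version with a neutral residue replacing that arginine will run alongside it. At matched expression, each count will be divided by the wild-type count from the same preparation. We will call the linker required only if all versions fail, and helpful if all are impaired but some work. Precedent covers just one paralog pair, so these controls will determine whether the arginine matters here.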